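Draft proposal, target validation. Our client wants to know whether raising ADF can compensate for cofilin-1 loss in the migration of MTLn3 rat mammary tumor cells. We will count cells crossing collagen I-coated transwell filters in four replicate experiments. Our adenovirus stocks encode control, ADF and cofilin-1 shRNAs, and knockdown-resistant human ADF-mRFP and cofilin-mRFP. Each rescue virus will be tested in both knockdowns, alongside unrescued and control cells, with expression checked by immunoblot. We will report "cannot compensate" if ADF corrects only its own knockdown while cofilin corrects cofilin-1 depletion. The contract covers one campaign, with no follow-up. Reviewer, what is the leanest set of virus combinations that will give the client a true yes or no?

The weak point is the negative verdict, which treats ADF-mRFP as equivalent to ADF. The fluorescent protein is larger than the roughly 19 kDa protein it labels, and ADF must pack closely along actin filaments to sever them. A partly impaired fusion could correct ADF knockdown, where endogenous cofilin still does much of the work, yet fail the potentially harder task of replacing cofilin. That is exactly your criterion for "cannot compensate." Successful cofilin-mRFP rescue would not exclude this, because the two proteins need not tolerate a tag equally, and an immunoblot measures abundance rather than activity. With no follow-up, the deciding construct should be untagged.

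The other components worry me less. Human and rat ADF are highly conserved, so species is an unlikely cause of failure. Adenoviral load can alter motility, but empty virus equalizes it. Off-target effects of the cofilin shRNA are addressed by cofilin rescue, and there the tag is tolerable because success is interpretable. Collagen is common to every arm and simply defines the setting of the claim.

You can economize elsewhere. Cofilin rescue of ADF knockdown answers a question the client has not asked, and both ADF-mRFP arms become redundant. The ADF knockdown pair earns its place by testing whether the new virus supplies functional protein.

Build untagged, knockdown-resistant ADF, since tag interference is unproven but could plausibly produce a false no. Run six dose-matched combinations in four replicates: control shRNA with empty virus; cofilin shRNA with empty virus, cofilin-mRFP or untagged ADF; and ADF shRNA with empty virus or untagged ADF. Report yes if ADF returns cofilin-depleted migration to control levels, and no if it fails despite blot-confirmed elevation while both self-rescues work.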